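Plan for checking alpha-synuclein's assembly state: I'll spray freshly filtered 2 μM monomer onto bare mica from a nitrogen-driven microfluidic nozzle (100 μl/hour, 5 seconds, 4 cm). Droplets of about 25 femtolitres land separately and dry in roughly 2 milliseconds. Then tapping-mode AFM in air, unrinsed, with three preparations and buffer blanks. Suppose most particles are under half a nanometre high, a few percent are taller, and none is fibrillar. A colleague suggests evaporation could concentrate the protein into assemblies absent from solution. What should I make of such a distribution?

While waiting in the syringe, alpha-synuclein at 2 μM is dilute, disordered and unlikely to aggregate over minutes. Once sprayed, each molecule shares its droplet with roughly 30,000 others. Evaporation raises their concentration steeply and exposes them to an air–water interface, so collisions certainly occur. However, encounters rarely produce stable assemblies, and fibril formation ordinarily takes hours or longer even at hundreds of micromolar. Ordered assembly would need to accelerate roughly a millionfold to matter within 2 milliseconds, and the highest concentrations last only a fraction of that time. Afterward, the dried protein is essentially immobile on mica.

A molecule could still land on a neighbour or beside unrinsed salt. This could plausibly account for a few percent of taller features, without changing the interpretation of the majority. The buffer blanks assess salt, while chance overlaps should decline with dilution.

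The distribution indicates a predominantly monomeric sample, since heights below half a nanometre fit flattened, dehydrated chains under a tapping tip. Substantial evaporation-driven assembly would have produced many taller particles. The small taller fraction may include oligomers, overlaps or residue and should not be assigned to solution oligomers on height alone.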